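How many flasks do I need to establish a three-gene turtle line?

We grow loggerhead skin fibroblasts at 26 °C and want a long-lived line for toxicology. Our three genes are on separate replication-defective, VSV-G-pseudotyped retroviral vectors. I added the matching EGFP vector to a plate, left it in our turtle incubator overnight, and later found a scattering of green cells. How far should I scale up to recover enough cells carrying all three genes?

Best answer: Mammalian retroviral vectors deliver poorly at 26 °C, even when the cells thrive there. Before scaling up, infect at 37 °C for 12–20 hours under biosafety level 2, then change the medium and return to 26 °C. Loggerhead fibroblasts tolerate this, and roughly a third may take up each vector. With single-vector efficiency p and independent infection, divide the number of triple carriers you want by p³ to get your starting number. Doubling p means eightfold fewer flasks. Evidence is limited, so first measure p and survival in warmed EGFP wells.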